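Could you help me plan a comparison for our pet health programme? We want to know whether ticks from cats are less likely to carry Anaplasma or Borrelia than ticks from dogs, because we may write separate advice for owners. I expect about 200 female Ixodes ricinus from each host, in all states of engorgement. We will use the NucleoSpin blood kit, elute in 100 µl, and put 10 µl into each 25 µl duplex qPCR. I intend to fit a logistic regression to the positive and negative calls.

Before fitting anything, find out whether your negative extracts allow added target to amplify. At your volume, extracts of this kind can suppress detection completely. Where that happens, expect each target to fail in something like a third of negatives, even with a heavy spike. Unequal losses between cats and dogs could create or hide a host difference, and even equal losses would understate both prevalences. Labs get different results here, so you need your own check.

Start with your planned screen, in duplicate at 10 µl. Those positives are final, as inhibition cannot produce one.

Next, take about 20 negative extracts, divided between cats and dogs and ranging from flat to engorged. Flat ticks are not exempt. Put both targets into the master mix, close to the loads you care about but high enough to amplify dependably on their own. Run every chosen extract at 10 µl and at 2 µl, and include wells with spike and no extract.

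Count the failures for Borrelia and Anaplasma separately, because a good curve for one does not clear the other. Compare Cq values with the spike-only wells as well, although with a strong spike you will mostly see either a normal curve or nothing.

If you find no inhibition, fit the model to the original calls and spot-check later batches, since a clean set of 20 is still compatible with a rate of about 15%. If inhibition remains at 2 µl, further dilution or re-purification is the first thing to try, followed by another spike.

If 2 µl removes the failures or delays, rerun every extract that was negative for either target at 2 µl, unspiked, in both host groups. Call a tick positive for a target if either volume detects it. Then run your regression on those combined calls, allowing for ticks that share an animal.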